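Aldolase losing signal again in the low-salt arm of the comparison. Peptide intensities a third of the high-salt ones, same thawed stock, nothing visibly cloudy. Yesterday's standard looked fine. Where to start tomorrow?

My best bet is that aldolase is sticking to tubes or the desalting device in low salt, so I'll start by finding where the protein goes. Invisible aggregation comes next, then poorer digestion. The shared stock and good standard make the thaw or instrument less likely.

I'll split one aliquot into both buffers and measure protein immediately after dilution or exchange, after the usual hold, and after 10 minutes at 16,000 g. Alongside, I'll run low salt in low-bind tubes. If it's too dilute for A280, I'll compare equal volumes on a gel, including an SDS rinse of each emptied tube.

Loss before spinning, or rescue by low-bind plastic, points to adsorption. Then I'll cut transfers and keep the protein concentrated until the last moment. Loss only after spinning suggests aggregation, so I'll check the buffer pH, shorten the hold and try 25, 50 and 100 mM salt to find the lowest workable level.

If soluble protein matches, I'll check the pH at digestion and equalize the salt just beforehand, through the quench if using one. A peptide standard spiked into both digests will separate poor digestion from an LC-MS problem, since only the latter should weaken the spike.

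I'll hold off on the full comparison until recovery matches, because injecting more could just measure an unrepresentative surviving fraction.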